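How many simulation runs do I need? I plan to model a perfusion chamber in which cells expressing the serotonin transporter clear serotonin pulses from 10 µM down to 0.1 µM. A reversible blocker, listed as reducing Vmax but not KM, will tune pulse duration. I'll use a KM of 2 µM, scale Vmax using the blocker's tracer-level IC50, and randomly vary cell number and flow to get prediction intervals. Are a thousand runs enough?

Best answer: Every run will hold an inhibition constant fixed while substrate sweeps through a hundredfold range. When a protein works in a cycle, substrate determines how much of it sits at each stage. A blocker that binds one stage best will strengthen or weaken accordingly, and resampling other parameters won't capture that.

Early in your pulse, transporters will be backed up facing the cytoplasm, because returning with potassium is their slowest move. By the end, most will face outward. An inward-preferring blocker could be about three times as potent at the peak as your tracer value implies. You would predict early clearance that is too fast, with convincing intervals around the wrong duration.

So check the input before choosing the run count. A listing of "Vmax but not KM" doesn't demonstrate constant potency, as KM fits from suppressed uptake easily miss a decrease. Get full inhibition curves in parallel at 0.1, 2 and 10 µM serotonin, using initial rates and identical preincubation. Fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]), to obtain apparent constants for the resting (Kic) and saturated (Kiu) transporter. Recalculate IC50 at each time step, sample the uncertainty in both constants, and add runs until your interval limits stabilise.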